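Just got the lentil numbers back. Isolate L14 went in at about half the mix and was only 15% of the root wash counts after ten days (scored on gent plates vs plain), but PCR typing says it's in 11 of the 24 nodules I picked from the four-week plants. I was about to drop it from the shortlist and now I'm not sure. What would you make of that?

Keep it. Eleven of 24 is 46%, just what you'd expect from an isolate holding its own at half the inoculum. The interval is wide (roughly 26 to 67%), but occupancy is the measure that matters most for your shortlist.

My first suspicion is that the gent plates undercounted L14, especially if the resistance is on a plasmid. Some field isolates shed plasmids quickly without selection, even vectors stabilised with RK2 par genes, such as pJP2. Those cells would be scored as competitors, while PCR on a genomic target would still find them. About 70% would have to lose it to explain your whole drop, so measure the loss before blaming it. Stressed cells can also plate poorly on gentamicin. Alternatively, both numbers are right, since nodules are founded by very few cells and a modest root coloniser can compete well for infection. Any contaminants on the plain plates would also lower its share.

The quickest check is to PCR-type about 50 colonies from the plain plates, if you still have them, and patch the same colonies onto gent. L14 colonies that fail to grow indicate marker loss, so switch to a chromosomal marker or PCR typing. If about half are L14 and still resistant, the direct plating was at fault, so retitrate the gentamicin. If only about 15% are L14, the root count was real.

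For the repeat, plate the inoculum to confirm the ratio, and type 60 to 100 nodules across eight or more plants, testing for both strains to catch mixed nodules. Include plants given L14 alone, and patch 100 colonies from their plain plates onto gent at day ten to measure retention on roots.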